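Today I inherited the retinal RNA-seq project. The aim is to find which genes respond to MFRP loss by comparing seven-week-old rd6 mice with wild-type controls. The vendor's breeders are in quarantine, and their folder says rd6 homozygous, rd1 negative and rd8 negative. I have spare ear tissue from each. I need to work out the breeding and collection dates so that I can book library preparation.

My expression differences must come from MFRP loss, and that folder leaves *Pde6b* rd10 open. It can occur in vendor rd6 mice, and rd1 testing skips its exon. Homozygotes could have almost no photoreceptors by collection day, so I would mistake missing cells for downregulated genes. I will amplify exon 13 from the ear tissue, sequence c.1678C>T, and breed only animals showing C alone. I will also book OCT for the pups at four and six weeks, and investigate any detached or badly thinned retinas before extracting RNA.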